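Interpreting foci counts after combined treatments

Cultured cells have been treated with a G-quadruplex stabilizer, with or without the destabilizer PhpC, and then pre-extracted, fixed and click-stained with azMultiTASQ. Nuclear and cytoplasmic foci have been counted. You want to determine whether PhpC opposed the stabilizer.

Do not rely on the combined treatment having fewer foci. PhpC alone can raise counts here, especially in the cytoplasm, and mask suppression. Run vehicle (V), stabilizer (L), PhpC-only (P) and combined (PL) samples together. For each compartment and experiment, calculate R = (PL/P)/(L/V), then test log R across experiments. Suppression is supported when L/V clearly exceeds one, R is below one, and PL − P is less than L − V without saturated counts. The baseline rise is thinly documented and varies with protocol, so always check P/V yourself.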